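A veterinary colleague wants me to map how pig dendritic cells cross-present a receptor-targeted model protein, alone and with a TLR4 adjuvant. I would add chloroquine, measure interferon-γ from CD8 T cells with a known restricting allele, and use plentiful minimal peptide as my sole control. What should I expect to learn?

Peptide is my only control, and it can stay normal while chloroquine lowers MHC-I. That's known, thinly, from human monocyte-derived dendritic cells, with uncertain consequences for presentation. For pig cells it's a risk, so I'll stain the restricting allele and check viability against vehicle under assay conditions.

In those human cells, LPS can also make DC-SIGN-targeted presentation proteasome-dependent. Mine may differ, so I'll test chloroquine and a proteasome inhibitor with and without adjuvant. I'll read inhibition as a processing effect where MHC-I, viability and peptide responses all hold.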